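A drop of concentrated phage leaves a hazy patch on a bacterial lawn, yet diluted drops make no plaques. Is that bacterium a host? Sometimes it is. A plaque needs round after round of infection to spread through agar, and a phage can produce offspring without managing that.

Now take a fly carrying a fluorescent recombination reporter inside a native gene. Certain neurons stay dark despite receiving both the activator and the recombinase. They may have recombined and simply silenced the reporter along with the surrounding gene, though that is unproven.

In each case, seeing the event takes more than the event itself, so absence of signal can undercount it.

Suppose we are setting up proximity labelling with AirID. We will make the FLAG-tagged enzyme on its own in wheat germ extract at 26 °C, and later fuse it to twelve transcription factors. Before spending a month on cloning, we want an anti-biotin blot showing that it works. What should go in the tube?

You might say just enzyme and biotin. But then catalysis is our phage replication or recombination, and a band on the enzyme is our plaque or fluorescence. The extra demand is that the enzyme accept its own label. We would see nothing, and abandon a sound construct.

No analogy could tell you which ligases fail that demand, so remember this: BioID and TurboID label themselves, whereas active unfused AirID does not detectably do so. The reason is unresolved, and its fusions can become labelled. Confirm expression with anti-FLAG. Then add biotin, ATP and an AviTag protein of a different size, run a no-enzyme control alongside, and look for biotin on that protein.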